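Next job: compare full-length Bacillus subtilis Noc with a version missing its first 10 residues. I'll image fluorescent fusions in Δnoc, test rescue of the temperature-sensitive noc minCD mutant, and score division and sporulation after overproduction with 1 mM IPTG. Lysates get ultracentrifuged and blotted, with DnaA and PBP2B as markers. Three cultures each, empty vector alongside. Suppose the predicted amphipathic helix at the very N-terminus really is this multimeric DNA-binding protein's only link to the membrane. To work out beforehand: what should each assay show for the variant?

The variant should still bind DNA but lose membrane association and function. Its fusion should cover the nucleoid without the peripheral foci of full-length Noc. It should fail to rescue noc minCD at the restrictive temperature. With 1 mM IPTG, cell length and sporulation should resemble empty vector, whereas full-length Noc should lengthen cells and reduce sporulation. On blots, the variant should shift towards the soluble fraction with DnaA, while an appreciable share of full-length Noc pellets with PBP2B.

The reason is that Noc blocks division by tethering DNA to the membrane, so removing its only anchor leaves complexes that cannot act.

Misfolding would also abolish activity, but the deletion would have to disrupt the folded core. These ten residues form a terminal membrane-binding segment, separate from the DNA-binding and dimerisation domains, so that is unlikely. The planned assays would also expose gross damage as diffuse fluorescence or a weak, degraded band. A stable, nucleoid-bound but inactive variant can be read as having lost its anchor.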